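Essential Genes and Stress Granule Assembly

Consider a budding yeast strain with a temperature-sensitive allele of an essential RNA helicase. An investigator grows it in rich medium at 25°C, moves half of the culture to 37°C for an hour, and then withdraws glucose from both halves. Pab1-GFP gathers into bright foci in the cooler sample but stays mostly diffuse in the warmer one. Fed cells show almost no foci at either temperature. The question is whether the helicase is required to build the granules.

A quick verdict would credit the helicase with an effect that the incubation alone could produce. Sixty minutes at 37°C can inhibit granule formation in normal yeast. The fed controls show only that heat did not create foci. Nor is adding a heated wild type sufficient, since two suppressed strains can look alike even when one has a true defect.

The experiment should be repeated with a brief shift. Grow both genotypes to mid-log phase at 25°C and split them. Leave one half where it is, and resuspend the other for **10 minutes in glucose-containing medium prewarmed to 37°C**. Wash each half into glucose-free medium at its own temperature, with a parallel glucose-containing wash as the control. Image after 10 minutes. Count coded samples, covering at least 100 cells per condition in three biological replicates.

Subtract the fed percentage of cells with foci from the starved percentage to obtain induction. The helicase is implicated when shifting reduces induction considerably more in the mutant than in wild type, as assessed by a genotype-by-temperature interaction.

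Support for these timings is narrow, and the onset and depth of inhibition must be established locally. Before the main experiment, take wild type through the entire procedure, warm washes included, after 0, 10, 20, 30 and 60 minutes at 37°C. A usable hold preserves nearly all of the unshifted induction. A weak response calls for less heat. Extending starvation is a poor remedy, as granules appear in roughly 10 minutes and may be dispersing by 30, and late scoring can miss delayed assembly.

A mutant that responds normally may still contain active helicase. Try an hour at a semi-permissive 33°C, or promoter shutoff with about 2.5 hours of doxycycline, both of which permit granule formation. Verify that the protein or its activity is gone before declaring it dispensable.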